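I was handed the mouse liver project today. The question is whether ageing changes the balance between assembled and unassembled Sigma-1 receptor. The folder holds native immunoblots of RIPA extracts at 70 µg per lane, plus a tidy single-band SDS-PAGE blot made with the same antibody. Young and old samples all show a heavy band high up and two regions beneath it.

That heavy band is probably background, and counting it would flatten any age difference. Denatured specificity guarantees me nothing on native gels. Evidence for this comes from one cell line, so I need to check liver myself.

I'll run knockout and wild-type liver at 25 and 70 µg. Fading would be suggestive, but survival in the knockout would disqualify the band. I'll also give intact hepatocytes BD-1047, expecting this antagonist to shift lower protomer signal into the middle oligomer region. If both regions respond and are missing from knockouts, I'll compare ages using middle/(middle + lower).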